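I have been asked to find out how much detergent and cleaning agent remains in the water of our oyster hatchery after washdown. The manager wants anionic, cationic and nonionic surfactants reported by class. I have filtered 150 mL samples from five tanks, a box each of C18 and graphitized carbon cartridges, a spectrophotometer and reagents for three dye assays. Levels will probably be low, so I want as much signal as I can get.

Combining the two eluates is tempting, but what would that put in the tube? C18 mostly collects anionics, carbon mostly collects cationics, and both collect nonionics. Reunited, the anionics would hide the cationics from their dye, probably by pairing with them. I could lose most of that signal. Cationics also raise the cobalt thiocyanate reading for nonionics. So I need to keep two extracts per tank and add only the numbers.

1. I will pass each sample through C18, catch the flow-through and load that onto carbon.
2. I will elute each cartridge with 8 mL of acetonitrile into its own vial, dry it under nitrogen and redissolve it in a measured 4 mL of ultrapure water.
3. Since the split is imperfect, both extracts get all three assays: 1.1 mL for anionics, 1.1 mL for cationics and 1.5 mL for nonionics. Each cartridge type gets a procedural blank. For anionics I will use ethyl violet with sodium sulfate, which tolerates the other classes.
4. I will calculate C = D × (A − A_blank)/m, with A the absorbance, m the calibration slope and D any dilution beyond that of the standards.
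5. For each class, the tank concentration will be (C₁V₁ + C₂V₂)/V_sample, using the two redissolved volumes.
6. I will spike a replicate of each extract with cationic standard. If little comes back, masking probably remains and I cannot call cationics absent. I will also flag nonionic values wherever the same extract holds comparable cationics.
7. I will take a mixed standard in salt water through everything.

The evidence behind this covers only a few model surfactants, and hatchery water may behave differently. I should report my own recoveries, borrow no correction factors and describe the cationic figures as probably low.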